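Soft agar wells can stay nearly empty when the cancer cells seeded in them have spent several days in reduced serum, even though the agar contains plenty. The cause is unknown. Against that depressed baseline, a drug can seem to confer a new ability to grow.

Baker's yeast offers another example. Its ADH2 promoter drives strong expression in cultures raised on ethanol, but weak expression in minimal-medium cultures that reach ethanol by exhausting their glucose, possibly because protein synthesis is then limited. In each, present conditions don't suffice to predict performance, because the route there counts too.

Our fermentation facility applies this to bookings such as the following.

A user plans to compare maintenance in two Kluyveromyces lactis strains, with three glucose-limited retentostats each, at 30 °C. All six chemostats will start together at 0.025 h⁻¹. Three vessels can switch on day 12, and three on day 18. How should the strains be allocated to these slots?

The chemostat is the route, like the days in low serum or on glucose, and retention is the assay. Giving each strain its own slot could create a false strain difference, while mixing them could inflate the scatter.

In recombinant Komagataella phaffii at this rate, the longer wait can nearly double maintenance and lower viability and biomass yield, despite steady state. The evidence is narrow and the cause unknown, so for K. lactis this is only a suspicion. Put both strains in each slot, and start the later chemostats six days later, so that all switch at steady state after about seven volume changes. If you need flexible bookings, first compare replicated runs of one strain at both durations.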